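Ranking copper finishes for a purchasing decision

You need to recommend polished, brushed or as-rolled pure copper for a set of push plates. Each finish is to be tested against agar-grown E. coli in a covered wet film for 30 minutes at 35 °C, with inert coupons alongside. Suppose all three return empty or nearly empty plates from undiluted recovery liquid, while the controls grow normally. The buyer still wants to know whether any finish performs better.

Cause: Empty plates arise when the number of cells applied, multiplied by the fraction surviving, falls below what recovery and plating can detect. Finishes with quite different kills can all land below that floor. Calling them equal, or ranking them on stray colonies, gives the buyer no real comparison.

Remedy: Apply more cells. People often avoid this for fear that a heavy suspension will bind the copper and blunt its effect. Yet for E. coli in wet films on the pure metal, raising the density from around 10^5 to 10^9 cfu/mL brings no detectable loss of log reduction at 30 minutes.

1. Harvest the extra cells from agar, exactly as before. Do not move to broth for a bigger yield. Liquid-grown cells withstand copper better, and you could mistake that for an effect of crowding.

2. Suspend them at 2 × 10^8 cfu/mL in 1/500 nutrient broth. Use 400 µL per coupon beneath a 4 × 4 cm plastic cover, in a humid chamber at 35 °C.

3. Verify the change locally, since findings on density are not the same in every lab. Test old and new densities in parallel from the same replicate cultures, with matched inert controls. Choose one exposure short enough to give countable survivors from both.

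4. Work out R = log10(control count / copper count). If the densities disagree by more than replicate scatter, density affects your assay, and the ranking must be stated for the load used.

5. Test all finishes at the raised density for an identical time, since longer exposure increases the kill. If plates remain empty, shorten the time for all three.

6. Record the higher density as a modification of the standard method.

Recommend a finish for its killing only if its R stands clear of the others beyond replicate variation. If none does, choose on cost and durability.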